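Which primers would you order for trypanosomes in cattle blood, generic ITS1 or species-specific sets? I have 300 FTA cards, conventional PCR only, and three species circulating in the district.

I'd order generic ITS1 primers, specifically ITS1 CF and BR (Njiru and colleagues, 2005). Assuming your three are T. congolense, T. vivax and T. brucei, one reaction separates them by size, so you need 300 PCRs instead of 900.

1. Take several punches per card, because parasites are sparse and unevenly spread. Wash them and elute in about 100 µl of 5% Chelex at 90 °C for 30 minutes. Punch clean paper between cards, and process some as blanks.
2. Use 2 to 5 µl of eluate in 25 µl, with 35 cycles and annealing around 58 °C. Include a positive control for each species.
3. Run a 2% gel, expecting roughly 250 bp for T. vivax, 480 bp for Trypanozoon and 620 to 700 bp for T. congolense.
4. Sequence a few bands of each size, and check a subset of negatives for inhibition with a bovine gene PCR.

Species-specific satellite primers are generally more sensitive, so they are the better choice if light or mixed infections matter most. Use TBR for Trypanozoon, TCS for savannah T. congolense and TVW for T. vivax. Neither ITS1 nor TBR distinguishes T. brucei from T. evansi.

ITS1 can particularly underdetect T. vivax, so try both approaches on 30 cards first and add the specific assay throughout if it finds appreciably more.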